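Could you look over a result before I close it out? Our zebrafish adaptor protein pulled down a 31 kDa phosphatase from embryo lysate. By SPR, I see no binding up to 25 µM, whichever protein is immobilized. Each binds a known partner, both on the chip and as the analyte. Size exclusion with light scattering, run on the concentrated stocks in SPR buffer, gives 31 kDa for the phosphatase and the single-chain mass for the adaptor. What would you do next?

I would drop it as a direct partner. Two negative orientations can mislead when a purified candidate assembles into an oligomer, covering a site that was exposed on free subunits in lysate. That calls for separating the subunits on the chip and retesting. Your phosphatase, however, measures 31 kDa in solution, so you have already tested its monomer, and an acid pulse has nothing to separate. The known partners show that both preparations are active. Record "no direct binding detected up to 25 µM," file the control traces, and start on your next candidate.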